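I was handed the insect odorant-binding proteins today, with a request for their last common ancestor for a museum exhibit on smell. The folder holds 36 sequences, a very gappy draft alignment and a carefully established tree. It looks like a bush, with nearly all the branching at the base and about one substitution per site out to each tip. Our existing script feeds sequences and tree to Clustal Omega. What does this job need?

I should change that script. With this much divergence and gapping, even a correct guide tree can worsen the root from Clustal Omega or PAGAN, although it helps PRANK. I'll start with MAFFT L-INS-i (`--localpair --maxiterate 1000`), usually stronger at the root, and cross-check with tree-guided PRANK. Both reconstructions get untrimmed alignments and our tree. I'll flag disagreements and overlong ancestors, since separating homologous residues seems costlier than merging unrelated ones. Support comes only from simulations, so I'll test close calls by simulating on our tree.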